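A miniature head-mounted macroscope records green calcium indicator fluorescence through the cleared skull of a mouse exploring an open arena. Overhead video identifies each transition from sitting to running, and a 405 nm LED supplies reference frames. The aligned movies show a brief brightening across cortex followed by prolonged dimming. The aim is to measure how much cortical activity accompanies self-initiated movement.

Detected light equals emitted light times transmission, so ΔF/F ≈ calcium term + fractional transmission change. Blood alters transmission at running onset, and through skull this alone can yield fast brightening and slow dimming. Transmission differs at 405 nm, so the reference may not cancel it. With GFP, the calcium term is zero. Therefore, record GFP mice with matching surgery, expression, scope and speeds, process them identically, and subtract their trace, crediting only a clear excess to calcium. Limited evidence suggests that replacing skull with glass removes most of the fast artifact, while the slow one remains.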